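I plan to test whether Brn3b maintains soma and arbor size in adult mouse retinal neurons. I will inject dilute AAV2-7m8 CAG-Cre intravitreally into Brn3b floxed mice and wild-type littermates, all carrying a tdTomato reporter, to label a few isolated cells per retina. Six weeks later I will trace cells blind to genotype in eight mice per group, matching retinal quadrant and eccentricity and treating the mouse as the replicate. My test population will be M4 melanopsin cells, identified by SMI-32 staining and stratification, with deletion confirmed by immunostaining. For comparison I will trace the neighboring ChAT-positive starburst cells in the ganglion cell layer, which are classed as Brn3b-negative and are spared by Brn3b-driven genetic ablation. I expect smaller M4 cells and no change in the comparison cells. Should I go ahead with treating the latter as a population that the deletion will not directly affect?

Surviving Brn3b-driven ablation is weaker evidence than it sounds. It shows that a cell never made enough toxin to die, which leaves room for low expression that a floxed allele would still remove. That would worry me if my comparison cells were another ganglion cell type, such as the nominally negative M1 cells, since they belong to a class in which Brn3b is widespread and graded. But starburst cells in the ganglion cell layer are displaced amacrine cells. They share a layer with M4 cells without running the ganglion cell program that Brn3b belongs to, so their identity supports the negative classification independently of the ablation result.

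Could I trace the wrong cells? CAG-Cre delivered by 7m8 should label both ganglion and amacrine cells, so position alone would mislead me. However, ChAT staining, a small soma, a radially symmetric arbor and the absence of an axon together leave little room for confusion with an M4 cell. I also have no reason to expect the deletion to alter ChAT and change which cells I select.

The starburst cells will still receive Cre and recombine the locus, but removing a silent gene should do nothing to their size. Any burden from the virus, Cre or tdTomato also falls on the wild-type littermates, so it should not create a genotype difference. Injecting adults excludes the developmental loss of ganglion cells that could reshape the inner retina in a germline knockout. An indirect response to altered neighbors remains conceivable, but with only a few isolated cells recombined, each starburst cell will sit in almost entirely normal tissue. Regional differences in size are covered by matching quadrant and eccentricity.

I am confident that the deletion should have no direct effect on these cells, and I will go ahead with them as the comparison population as planned.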